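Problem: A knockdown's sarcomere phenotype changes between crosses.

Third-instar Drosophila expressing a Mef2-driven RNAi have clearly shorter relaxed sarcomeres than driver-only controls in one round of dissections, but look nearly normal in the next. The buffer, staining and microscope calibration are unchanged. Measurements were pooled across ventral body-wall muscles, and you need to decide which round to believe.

Likely cause: Larval sizes may have differed between rounds. Sarcomeres grow with the animal, so selecting by instar alone can create or mask a difference.

Remedy: Remeasure VL3 only, including its attachment-to-attachment length. Set one fibre-length window for all groups, for example 400–500 µm, and compare per-animal means inside it. Remove any Tubby larvae, as that marker shortens sarcomeres, and look for sluggish crawling, as reduced contraction can lengthen them.

Check: Support for the size effect varies among labs. Verify it by plotting sarcomere length against fibre length within each genotype.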